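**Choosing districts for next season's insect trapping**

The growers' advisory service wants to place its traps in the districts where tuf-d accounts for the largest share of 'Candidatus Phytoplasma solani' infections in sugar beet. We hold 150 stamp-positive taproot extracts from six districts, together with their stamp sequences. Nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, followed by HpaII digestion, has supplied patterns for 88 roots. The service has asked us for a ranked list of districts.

Sixty-two roots known to be infected have no tuf result. The standard primers can miss this many in beet, and the missing roots could reorder the districts. The existing patterns are also insufficient, because HpaII groups tuf-d with tuf-b.

1. **Recover the missing roots first.** Amplify the original extracts of all blank or very faint samples with fusAF1/tufBR1, then run a semi-nested round with fusAF2/tufBR1. Most should amplify, so do this before re-extracting. If annealing temperatures are unknown, find them with a gradient on a positive control.
2. **Digest every product, including the earlier 88.** Use HpaII at 37°C and, separately, TaiI at 65°C. TaiI reveals the type on which the ranking depends.
3. **Resolve the fragments on 8% polyacrylamide.** Include tuf-a, tuf-b and tuf-d references made with matching primers, because the two amplicons differ in length.
4. **Subdivide tuf-b by sequencing.** Start with roots whose stamp sequence lies in the nettle-associated cluster, as these are the likeliest to be tuf-b2.
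5. **Verify the calls.** Sequence each multilocus genotype and some random roots per locality, trimming longer reads to the fTufAy/rTufAy region so that they are comparable. Recheck tuf-d paired with anything except STOL, its only known stamp partner.
6. **Keep roots that fail both systems.** List them as partial genotypes, since they may carry stamp variants found nowhere else.
7. **Rank the districts.** Divide tuf-d roots by all typed roots in each. Show the numbers typed by each system and still untyped, so that the service can judge close rankings.

Experience with this rescue is narrow, and recovery may vary by region. The cause of the failures is unknown, and whether dilution or cleanup works as well is untested. Try the second system on a subset, including standard positives, before adopting it alone.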